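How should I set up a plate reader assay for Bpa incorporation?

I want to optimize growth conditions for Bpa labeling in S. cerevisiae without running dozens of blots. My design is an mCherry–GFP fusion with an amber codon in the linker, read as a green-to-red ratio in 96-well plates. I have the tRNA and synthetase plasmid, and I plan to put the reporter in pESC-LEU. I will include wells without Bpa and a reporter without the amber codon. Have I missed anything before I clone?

Yes, fix the vector first. pESC-LEU contains an easily overlooked leucine tRNA gene starting 463 nucleotides before the LEU2 coding sequence. It reportedly cuts Bpa incorporation sharply, so you could spend your screen optimizing a handicapped system. Make sure its HpaI and SfoI sites are unique, drop the piece between them and close the blunt ends. Sequence the join, confirm leucine selection still works, and build both reporters there. Check any substitute LEU2 vector for this gene too. No fold change was given, so run the amber reporter in the stock vector alongside to see yours.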